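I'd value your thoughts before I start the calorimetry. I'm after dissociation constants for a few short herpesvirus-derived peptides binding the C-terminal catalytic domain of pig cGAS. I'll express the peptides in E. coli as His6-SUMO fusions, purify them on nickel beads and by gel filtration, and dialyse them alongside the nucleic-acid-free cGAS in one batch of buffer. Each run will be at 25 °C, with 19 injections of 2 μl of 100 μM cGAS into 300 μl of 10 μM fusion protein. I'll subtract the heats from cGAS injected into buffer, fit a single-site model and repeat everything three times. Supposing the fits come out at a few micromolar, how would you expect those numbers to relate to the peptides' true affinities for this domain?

Starting in E. coli, a short exposed peptide can be trimmed by proteases. The shortened fusion keeps its His tag and will probably survive both columns alongside the intact one. Because this material goes in the cell, an inactive fraction mainly lowers the fitted stoichiometry, while the dissociation constant depends chiefly on the cGAS concentration being right. Modest trimming therefore matters little if you let n float, and an intact mass will reveal anything serious.

The peptide then stays attached to SUMO, which keeps it inside the dialysis bag but also puts the tag in the measurement. SUMO is acidic and cGAS has basic surfaces, and your buffer blank can't detect binding between them. To explain the fits, though, the tag would need micromolar affinity itself, which is unlikely at ordinary salt concentrations. A modest steric or electrostatic shift is more plausible. One titration into His6-SUMO alone would check for tag binding.

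Finally, some peptide is left unbound at the end of the run. You deliver 3.8 nmol of cGAS to 3 nmol of fusion, reaching a molar ratio of only about 1.3. For a dissociation constant of 3 μM, the c value is about 3 and final occupancy is roughly 65%. You will see curvature but no plateau, so affinity, enthalpy and n can trade off in the fit. With clean heats and your matched buffer, that should mean uncertainty of roughly two- to threefold, well short of turning nanomolar or millimolar binding into a few micromolar.

I'd expect your numbers to be fair estimates of the true affinities in that buffer, establishing low-micromolar binding, though too loose to rank peptides that differ only twofold. To tighten them, raise the syringe concentration to about 300 μM if cGAS stays soluble, or refill the syringe and continue to a molar ratio near 3.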